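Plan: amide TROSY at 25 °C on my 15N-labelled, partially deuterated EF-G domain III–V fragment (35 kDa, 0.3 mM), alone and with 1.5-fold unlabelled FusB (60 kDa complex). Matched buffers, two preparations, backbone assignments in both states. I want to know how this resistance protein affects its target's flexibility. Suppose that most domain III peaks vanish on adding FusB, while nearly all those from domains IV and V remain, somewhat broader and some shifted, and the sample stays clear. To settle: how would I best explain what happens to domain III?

My first thought is size. Going from 35 to 60 kDa should lengthen tumbling from roughly 20 to 35 ns, broadening lines by around 70%. That fits domains IV and V, but domain III, even if locked rigidly in place, should then remain about as visible as they are. Aggregation would likewise affect all three domains.

Could FusB be hopping on and off domain III? With 0.45 mM FusB against 0.3 mM fragment, even a dissociation constant of 1 µM leaves under 1% unbound, and this interaction is tight. That leaves little free state to exchange with. Contact broadening also poorly explains losing most of a domain while the shifted peaks, which suggest binding at IV and V, survive.

I next consider motion within the complex. Nitrogen shift differences of 1–3 ppm correspond to roughly 400–1,500 radians per second. Well-populated conformations interconverting at comparable rates could add a hundred or more per second to relaxation, against a baseline of a few tens, enough to erase peaks. Complete unfolding or proteolysis should instead produce sharp peaks near 8 ppm, although local opening could contribute through faster solvent exchange.

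My best explanation is that FusB binds domains IV and V and allosterically changes domain III's dynamics, so that it samples multiple conformations on roughly the microsecond-to-millisecond timescale. Missing peaks cannot tell me the amplitude, or cleanly separate internal loosening from movement against neighbouring domains. Methyl relaxation dispersion in both states would be my way to measure the exchange.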